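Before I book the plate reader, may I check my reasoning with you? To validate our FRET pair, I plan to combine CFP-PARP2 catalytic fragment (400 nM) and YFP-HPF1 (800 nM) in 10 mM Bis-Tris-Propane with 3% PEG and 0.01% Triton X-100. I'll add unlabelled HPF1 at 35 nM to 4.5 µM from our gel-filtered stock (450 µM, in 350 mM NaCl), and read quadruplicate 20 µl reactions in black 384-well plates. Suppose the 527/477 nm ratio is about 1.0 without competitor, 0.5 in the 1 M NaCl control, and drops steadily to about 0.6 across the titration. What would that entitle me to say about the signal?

Your 1 M NaCl control sets the floor, where the complex is dissociated and the remaining 527 nm signal is mostly CFP bleed-through and directly excited YFP. That gives a window of about 0.5, and the competitor removes roughly 80% of it.

Since salt breaks this complex and your buffer has very little, I'd want to know how much arrives with the competitor. The top point is a 100-fold dilution of the stock, so it adds 3.5 mM NaCl, and the lower points add proportionally less. That is nearly 300-fold below your control. Substantially weakening an electrostatic interface generally takes tens to hundreds of millimolar, so carryover can't plausibly explain this drop.

Does the size fit competition? At 4.5 µM unlabelled HPF1 against 0.8 µM YFP-HPF1, only about 15% of the HPF1 is labelled. If the two forms bind similarly, you'd expect to lose roughly 70–85% of the FRET, provided PARP2 was mostly occupied to begin with. That predicts a ratio near 0.6, just as you describe. Random encounters between fluorophores contribute negligibly at these concentrations, and untagged HPF1 wouldn't displace a complex held together by the tags.

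You could say that most of the signal above the high-salt baseline is FRET from specific, reversible binding of HPF1 to the PARP2 fragment, and that unlabelled HPF1 competes for it in a dose-dependent way. That validates the pair, so go ahead and book the reader.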